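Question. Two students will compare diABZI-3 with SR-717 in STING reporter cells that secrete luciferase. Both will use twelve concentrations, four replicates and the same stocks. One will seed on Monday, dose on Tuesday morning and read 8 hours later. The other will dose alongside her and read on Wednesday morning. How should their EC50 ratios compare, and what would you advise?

Model answer. Each student tests dissimilar compounds at just one value of a variable. Such a snapshot favours whichever candidate is best suited to that value. Similarly, a bacterial mutant may seem unprotected by indole against an antibiotic merely because it needs a different indole dose.

Here the variable is time. For unknown reasons, diABZI-3 starts more slowly and gains apparent potency for longer. Both students should find it more potent, but Wednesday's gap may be tens of times wider, which they could mistake for a dilution error.

Neither ratio is the true one, since relative potency depends on readout time. Each student should collect full curves at both 8 and 24 hours, diluting far enough for a hundredfold shift. They should compare early STING phosphorylation at equally effective doses, such as the 8-hour EC80s, and label every ratio with its time.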